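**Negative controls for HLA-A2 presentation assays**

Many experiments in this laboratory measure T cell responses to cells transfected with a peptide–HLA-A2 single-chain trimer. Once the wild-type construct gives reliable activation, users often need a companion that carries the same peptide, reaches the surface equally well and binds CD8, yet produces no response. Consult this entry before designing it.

1. Start by changing mature heavy-chain valine 152 to glutamate (V152E), because this can remove recognition while sparing expression and CD8 function.
2. Do not trust K66A on reputation. Sensitive T cells may still detect it, and surface levels can drop despite the linked peptide.
3. Match stable mutant and wild-type clones at high expression, since low density can mimic silence.
4. Demand untransfected-level CD107a, IFN-γ and TNF after about three hours with T cells. Repeat this for every new TCR, because experience with V152E spans only two specificities.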